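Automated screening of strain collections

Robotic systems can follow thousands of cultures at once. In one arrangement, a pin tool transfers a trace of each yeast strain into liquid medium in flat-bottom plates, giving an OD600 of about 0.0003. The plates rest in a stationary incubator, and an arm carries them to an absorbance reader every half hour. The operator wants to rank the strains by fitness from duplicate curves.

So light a transfer can scramble the ranking. Scattered cells sink and found separate colonies, whose chance positions under the beam make duplicates differ beyond what cell counts predict. Deliver enough log-phase yeast to grow into a continuous carpet, roughly a cuvette OD600 of 0.01 in 200 µL for 96-well plates. That setting is not established for every platform. Before screening, run a range of inocula through the robot, at least in quadruplicate, and choose the lightest whose curves superimpose and whose well floors are uniformly covered the next day.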